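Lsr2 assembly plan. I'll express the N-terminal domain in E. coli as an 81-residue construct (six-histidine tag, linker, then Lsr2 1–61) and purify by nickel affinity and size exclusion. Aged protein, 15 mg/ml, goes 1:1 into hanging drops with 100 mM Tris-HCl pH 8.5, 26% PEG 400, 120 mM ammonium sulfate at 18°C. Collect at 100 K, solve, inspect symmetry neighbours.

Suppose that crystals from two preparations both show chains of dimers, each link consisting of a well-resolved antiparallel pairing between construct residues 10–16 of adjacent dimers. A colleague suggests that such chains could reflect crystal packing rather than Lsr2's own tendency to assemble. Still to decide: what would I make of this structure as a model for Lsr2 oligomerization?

If this structure led to a wrong model of oligomerization despite clean purification, good density and agreement between preparations, the error would have to lie in something those checks all share. Packing is one candidate, since two preparations crystallized under the same conditions will tend to form the same lattice. That alone would not discredit the chains, because proteins that polymerize often use their natural interfaces to build crystals. What matters is which residues make the link.

The construct has 81 residues, of which the last 61 are Lsr2. The tag and linker therefore occupy positions 1–20, and Lsr2 begins at position 21. Construct residues 10–16 lie entirely within the added sequence, so the antiparallel pairing is made by residues that native Lsr2 does not have. Every preparation carries the same extension, and neither reproducibility nor refinement statistics would flag its contacts as artificial.

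The remaining escape is a numbering or sequence-assignment error. Native residues 10–16 would be construct residues 30–36, and aged protein can lose its tag through proteolysis, allowing a native strand to be mistakenly built as linker. With well-resolved density and explicit construct numbering, this is unlikely. Inspection of the side chains and an intact mass from washed, dissolved crystals would check it.

The chains should therefore be read as a tag- or linker-mediated crystal artefact, and should not be used as a model for Lsr2 oligomerization. The fold and the dimer may still be informative, provided native residues form the dimer interface, and the result does not show that Lsr2 cannot assemble further. The next step is to make Lsr2 1–61 with a native N-terminus, leaving no linker residues after cleavage, then recrystallize it and test concentration-dependent assembly by light scattering or analytical ultracentrifugation. Any new interface should be tested by mutation, ideally in full-length Lsr2.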